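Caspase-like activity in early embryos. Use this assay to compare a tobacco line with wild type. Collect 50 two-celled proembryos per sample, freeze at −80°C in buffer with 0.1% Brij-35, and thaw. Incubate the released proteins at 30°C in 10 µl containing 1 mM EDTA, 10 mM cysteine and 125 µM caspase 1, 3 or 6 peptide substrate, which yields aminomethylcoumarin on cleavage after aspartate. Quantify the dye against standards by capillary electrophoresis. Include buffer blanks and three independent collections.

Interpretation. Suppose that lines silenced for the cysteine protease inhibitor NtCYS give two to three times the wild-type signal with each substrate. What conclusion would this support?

A crude extract contains many proteases, so one might ask whether enzymes other than caspases produce the signal. They do, because plants have no true caspases. However, caspase-like activity is defined by the reaction, namely cleavage of these peptides after aspartate, and any plant enzyme that performs it is part of what is being measured. Cutting elsewhere in the peptide leaves the dye attached to a fragment, which electrophoresis distinguishes from free aminomethylcoumarin. Stepwise trimming could contribute little, since such substrates normally have blocked amino termini and EDTA suppresses metal-dependent aminopeptidases. The mixture of enzymes would matter only if the aim were to assign the activity to a particular protease.

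The comparison itself is well matched. Both genotypes supply the same number of embryos at the same stage, extracted and assayed in the same way. Buffer blanks account for spontaneous dye release, and any background cleavage common to both extracts would shrink the fold difference. A consistent rise across three collections and three substrates is therefore good evidence of a real change.

The result supports the conclusion that silencing NtCYS raises caspase 1-like, 3-like and 6-like activities roughly two- to threefold per two-celled proembryo. NtCYS thus normally restrains these activities, directly or indirectly, as would be expected of an inhibitor that holds back programmed cell death in the early embryo.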